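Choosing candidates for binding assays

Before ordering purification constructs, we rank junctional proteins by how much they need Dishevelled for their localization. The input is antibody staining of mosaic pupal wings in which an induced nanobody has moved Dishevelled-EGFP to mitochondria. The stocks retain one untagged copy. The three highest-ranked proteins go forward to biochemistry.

1. Rank on wings fixed directly after induction, followed by hourly samples. Release can fade within an hour, so late images discard real candidates.
2. Trace cytoplasmic signal outward from clones and normalize where it plateaus. Bordering cells, especially distal ones, can also release partners, deflating scores.
3. Retain hits that appear despite untagged Dishevelled or are missing from null clones. Sudden trapping can dominantly displace partners that remain junctional in mutants.
4. Verify finalists by protease cleavage before ordering, because evidence for this behavior is narrow and timing may vary between partners.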